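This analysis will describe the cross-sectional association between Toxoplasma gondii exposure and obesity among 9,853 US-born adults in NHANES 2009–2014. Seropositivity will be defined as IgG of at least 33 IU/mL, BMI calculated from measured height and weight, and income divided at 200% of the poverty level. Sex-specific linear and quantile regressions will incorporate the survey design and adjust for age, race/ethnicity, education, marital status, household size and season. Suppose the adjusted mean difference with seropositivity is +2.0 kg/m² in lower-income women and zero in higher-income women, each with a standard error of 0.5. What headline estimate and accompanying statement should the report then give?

After ingestion, Toxoplasma multiplies for days to weeks before immune pressure confines it to long-lived cysts, chiefly in muscle and brain. By the survey visit, it has usually been out of the blood for years. The assay instead measures host IgG, which persists for years and tolerates ordinary serum separation, freezing and shipment. Very recent infections or waning titres could be missed, but these should be a small minority and would generally weaken an association. Producing the income contrast would require the assay to fail extensively in just one income group, which is implausible. Seropositivity thus remains a sound marker of past infection, although it cannot show whether infection preceded weight gain.

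BMI also cannot distinguish muscle from fat. At a height of about 1.62 m, however, 2.0 kg/m² is roughly 5 kg. Seropositive lower-income women would need to average that much extra muscle, with no corresponding excess among higher-income women. A few muscular participants could not plausibly supply it.

The remaining risk is hiding the contrast in a pooled estimate, which would fall between zero and 2.0 and describe neither group well. Treating the strata as approximately independent, their difference is 2.0 kg/m² with a standard error of 0.71, giving a 95% confidence interval of about 0.6 to 3.4 and p of about 0.005. The survey-based interaction test should supply the final values.

The headline should therefore be income-specific: among US-born women below 200% of the poverty level, seropositivity was associated with a 2.0 kg/m² higher adjusted mean BMI (95% confidence interval about 1.0 to 3.0), whereas no association was evident in higher-income women (0.0, about −1.0 to 1.0). The accompanying statement should say that the association differs by income, concerns mean BMI rather than obesity prevalence, and, being cross-sectional, does not establish that infection causes weight gain.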